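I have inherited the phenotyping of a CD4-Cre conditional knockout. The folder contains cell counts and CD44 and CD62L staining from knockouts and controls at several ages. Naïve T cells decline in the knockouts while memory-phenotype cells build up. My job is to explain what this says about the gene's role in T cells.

A quick write-up claiming that gene loss favors memory could credit the mutants with cells that never lost the gene. My first suspicion should be that a few Cre escapees multiplied as the mutants dwindled.

I need floxed-versus-deleted PCR on purified naïve and CD44-high fractions of both CD4 and CD8 cells. I will include young mice, where normal frequencies can conceal replacement. Until then, I can describe only surface phenotype. Should the accumulating cells prove undeleted, my conclusion will be that mutants cannot hold their place, with no claim about memory differentiation.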